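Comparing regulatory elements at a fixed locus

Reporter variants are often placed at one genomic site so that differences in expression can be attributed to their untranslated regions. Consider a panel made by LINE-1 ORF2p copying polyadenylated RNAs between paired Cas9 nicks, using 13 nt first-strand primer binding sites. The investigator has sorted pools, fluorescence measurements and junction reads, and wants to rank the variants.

The ranking assumes otherwise identical alleles, which fluorescence cannot establish. ORF2p's affinity for poly(A) and tolerance of mismatches apparently let it start on the tail, adding unintended sequence. Half the first-strand junctions may be altered even when second-strand junctions are nearly perfect.

Before ranking, compute the indel-free share of quality-passing reads at each end in every pool. Where tail-derived additions dominate, remake the panel with both binding sites around 30 nt. Roughly 80% accuracy at comparable efficiency is plausible, while 50 nt can reduce insertion. Generality is uncertain, so resequence both ends afterward.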